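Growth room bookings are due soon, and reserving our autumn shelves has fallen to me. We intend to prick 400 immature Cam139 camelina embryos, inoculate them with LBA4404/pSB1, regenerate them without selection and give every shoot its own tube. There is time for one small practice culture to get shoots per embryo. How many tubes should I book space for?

Everything hangs on my practice embryos being both pricked and inoculated. Pricking alone gives less than half as many shoots in this material, and trimming that figure for infection would leave me shorter still. I can't say whether the bacteria or the media and handling make the difference, but rehearsing the whole procedure captures either. The count won't tell me transgenic yield, which takes a separate hygromycin test. I will pencil in 1,200 tubes, at roughly three shoots per embryo, then book for 400 times my inoculated pilot's rate.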